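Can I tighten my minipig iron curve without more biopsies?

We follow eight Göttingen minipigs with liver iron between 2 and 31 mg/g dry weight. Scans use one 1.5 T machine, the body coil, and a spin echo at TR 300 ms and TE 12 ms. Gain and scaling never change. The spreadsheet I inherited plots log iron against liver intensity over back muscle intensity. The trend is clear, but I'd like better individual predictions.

Dividing by muscle is the standard move, and its weakness is that every fluctuation in muscle becomes an apparent change in iron. If the muscle happens to read 10% low, your predictor rises about 11% with no change in the liver. That cost is worth paying when scanner scaling varies a lot, but yours is fixed.

Go back to the liver column, S, and fit ln(iron) = a + bS. Convert new readings with exp(a + bS). At TR 300 ms and within your iron range, I would expect this to be tighter. Muscle tends to earn its place only around TR 1200 ms, and then narrowly.

There isn't enough evidence to promise how much you will gain. Find out by refitting both versions with each pig withheld in turn, then plotting percentage errors against its biopsies. Drop the denominator unless it makes those errors smaller. You will also need routine phantom scans, because the new curve holds only while the scanner, coil, gain and scaling stay put.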